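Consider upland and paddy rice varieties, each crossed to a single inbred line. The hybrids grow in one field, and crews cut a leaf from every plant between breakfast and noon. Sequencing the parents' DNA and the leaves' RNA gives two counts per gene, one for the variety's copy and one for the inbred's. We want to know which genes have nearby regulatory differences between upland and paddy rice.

Each count arises as a product of a shared factor S, such as sequencing depth, the allele's baseline activity a, and its response f(t) to conditions at collection time t. For variety and inbred copies, the expected counts are

V = S × aV × fV(t) and I = S × aI × fI(t).

Hence

y = log2(V/I) = log2(aV/aI) + g(t), where g(t) = log2[fV(t)/fI(t)].

S has cancelled, but g remains unless the alleles respond identically. If g(t) = bt, averaging within groups gives

observed difference = baseline difference + b × (mean upland time − mean paddy time).

The last term takes either sign and does not shrink with deeper sequencing. In the field, an hour or two can move more ratios than ancestry does, although how widely this holds is uncertain. The procedure follows from that term.

1. Bring the time gap near zero by planting contrasting pairs in randomised blocks and interleaving their collection. Record time, order, crew and position.

2. Make y reflect expression. Phase parental SNPs against the inbred, and reject reads that fail remapping with alleles swapped. Per sample, retain SNPs with both alleles, at least ten reads and |y| < 2, at the cost of true extremes. Count each assignable read once per gene.

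3. Plot group against order. Without overlap, a change in g between the collections is indistinguishable from a group effect, even if g looks flat within each. Declare confounding and resample.

4. With overlap, approximate g by fitting y = group + block + crew + cubic order within crew, adding design covariates such as latitude. Use precision weights because small counts are noisier, and lower the degree for few samples.

5. Tally order-dependent and group-dependent genes, and compare group effects with and without g. Order also tracks position, so it identifies no mechanism.

6. Confirm approximate symmetry of y around zero per sample, variance beyond counting noise, and strongest sibling agreement at shared haplotypes. These test the counts alone.

Remaining differences support cis divergence in these leaves under these conditions. Nothing in the derivation implies adaptation.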